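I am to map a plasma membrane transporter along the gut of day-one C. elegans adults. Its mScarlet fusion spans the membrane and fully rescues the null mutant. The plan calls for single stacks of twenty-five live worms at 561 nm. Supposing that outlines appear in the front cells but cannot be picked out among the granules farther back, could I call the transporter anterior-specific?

My first worry would be a tag that cripples the protein, but full rescue answers that.

What bothers me more is accepting an obstructed view to keep a specimen alive that I will examine only once. That trade assumes the signal is as fragile as the animal, whereas detectable parts often come through drastic handling. Alkaline extracts of tuberculosis cultures can sequence well after clean-up, although alkali separates the paired strands that library preparation requires. Why they work is unknown, but ruling them out on principle would be a mistake.

I could be making that mistake about fixation. My label is embedded in a membrane, and if background hides it farther back, I would report a boundary that doesn't exist.

The useful fact, itself unexplained, is that brief fixation in 95°C water nearly eliminates gut autofluorescence at 488 and 561 nm. Membrane-anchored reporters generally stay put and stay bright, unlike soluble or peripheral ones.

I will add about 1 ml of hot water to rinsed worms, test exposures from seconds to a minute, and cool promptly. Using identical settings, I will check anterior outlines against live siblings, allowing for the rounded lumen. Only if those outlines persist, untagged guts darken and posterior outlines remain undetectable will I claim anterior enrichment.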